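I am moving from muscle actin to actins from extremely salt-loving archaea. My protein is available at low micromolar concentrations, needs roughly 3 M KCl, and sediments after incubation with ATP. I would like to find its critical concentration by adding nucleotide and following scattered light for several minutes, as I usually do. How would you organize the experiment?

Plan on a crowding agent and a longer wait. Such actins can sediment yet remain optically undetectable with ATP alone. Compare your most concentrated sample with and without 17.6% PEG 8000, checking that ADP and buffer controls stay low. Support for that amount is limited to one homolog, so let this pilot decide. Then incubate a concentration series with 3 mM MgATP for three hours at 37 °C, read at 90°, subtract matched blanks and locate where intensity starts climbing. Verify that this apparent threshold lies near the one from sedimentation without PEG.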